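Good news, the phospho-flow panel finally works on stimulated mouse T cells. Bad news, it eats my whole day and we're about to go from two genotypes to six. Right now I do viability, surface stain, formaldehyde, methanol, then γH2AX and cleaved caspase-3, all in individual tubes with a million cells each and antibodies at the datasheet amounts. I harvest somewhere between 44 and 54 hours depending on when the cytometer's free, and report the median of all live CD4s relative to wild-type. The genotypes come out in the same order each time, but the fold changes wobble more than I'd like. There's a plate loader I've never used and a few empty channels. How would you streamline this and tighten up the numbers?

Move to 96-well plates and fix at exactly 48 hours, since your ten-hour window probably causes much of the wobble. Cells keep in methanol at minus 20 for weeks, so acquire whenever convenient.

Use about 300,000 cells per well and titrate antibodies, which often work at a quarter of the datasheet amount. Barcode genotypes after fixation with three concentrations each of two amine-reactive dyes, wash thoroughly, and pool for identical intracellular staining. If barcoding proves fiddly, separate wells with one master mix will do.

Add DAPI and report γH2AX within G1 and S/G2 among caspase-negative CD4 singlets, because cycling and apoptosis both raise it. Include aliquots from one fixed reference batch in every run to track drift, and try the loader on spare cells first to check mixing and carryover.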